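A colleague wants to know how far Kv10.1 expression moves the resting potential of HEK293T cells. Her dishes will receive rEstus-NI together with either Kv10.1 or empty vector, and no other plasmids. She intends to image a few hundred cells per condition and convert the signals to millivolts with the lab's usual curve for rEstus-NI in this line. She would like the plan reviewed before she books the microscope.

The plan is sound. Borrowing a sensor-only calibration goes wrong when HEK293T cells overexpress Kir2.1, which reduces the response of ASAP-type indicators such as rEstus-NI and displaces their midpoints toward positive voltages. The only channel she is adding is Kv10.1, and it leaves the rEstus-NI curve unchanged. A given signal therefore means the same voltage in her channel dishes as in her controls, and she needs neither a modified sensor nor a second calibration. She should book the microscope and convert both conditions with the existing curve.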